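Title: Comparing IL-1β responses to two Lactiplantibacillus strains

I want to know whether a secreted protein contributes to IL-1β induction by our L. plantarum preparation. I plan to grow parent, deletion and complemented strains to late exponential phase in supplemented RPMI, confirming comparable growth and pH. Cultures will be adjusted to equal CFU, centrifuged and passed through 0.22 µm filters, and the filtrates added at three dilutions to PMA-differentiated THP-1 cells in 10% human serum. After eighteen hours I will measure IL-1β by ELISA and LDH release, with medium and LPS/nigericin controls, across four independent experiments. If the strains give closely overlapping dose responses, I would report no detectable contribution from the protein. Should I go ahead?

Overlapping dose responses would be informative only if the parent and deletion filtrates actually differed in the protein when they reached the cells, and if the cells could respond.

Several possible disturbances are reasonably covered. Lactic acid can alter IL-1β release, but comparable growth and pH should make its effect similar across strains. PMA induces pro-IL-1β as well as differentiation, although the medium and LPS/nigericin controls will show whether a useful response range remains. Shed lipoteichoic acid and peptidoglycan could dominate the signal, but three dilutions should expose saturation, while LDH will flag toxicity. Human serum might bind the protein, yet nothing stated suggests this, and it is a reasonable setting in which to test activity.

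The filter is harder to dismiss. Besides removing bacteria, a membrane adsorbs protein, particularly if it is nylon or mixed cellulose ester. Unless the supplements include a protein carrier, RPMI offers little to compete for those sites. As a rough illustration, five millilitres containing 100 ng/mL supplies only half a microgram, whereas a high-binding membrane can retain tens of micrograms or more per square centimetre. The serum in the THP-1 wells arrives too late to prevent that loss. Parent and complemented filtrates could therefore both come to resemble the deletion filtrate, while other bacterial products still produced convincing dose responses. None of the planned controls would reveal this.

Filter loss is a credible route to a false negative, although its likelihood is uncertain without knowing the membrane and the protein's abundance. The experiment should go ahead with two precautions. Use a low-protein-binding PVDF or PES filter, and first measure the protein before and after filtration by immunoblot or targeted mass spectrometry, with the deletion strain establishing specificity. If recovery is good, overlapping curves would support, with reasonable confidence, no detectable contribution from the protein in these filtrates.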